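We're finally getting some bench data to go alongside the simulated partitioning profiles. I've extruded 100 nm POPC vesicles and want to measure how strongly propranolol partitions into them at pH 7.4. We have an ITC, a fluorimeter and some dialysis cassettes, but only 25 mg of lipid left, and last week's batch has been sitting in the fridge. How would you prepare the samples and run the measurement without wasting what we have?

I'd use equilibrium dialysis and read the propranolol by its own fluorescence, which takes about 6 mg of lipid. Last week's vesicles are probably fine if they stayed unfrozen and look unchanged. Check by DLS if you can, and use them for a pilot.

1. Use 10 mM HEPES with 150 mM NaCl at pH 7.4, or match the buffer already in your vesicles. Keep salt and temperature fixed, since propranolol is cationic.
2. If you need fresh vesicles, dry 8 mg of POPC, hydrate in 1 mL (about 10 mM), freeze and thaw five times, and extrude 21 times. Measure the lipid by Stewart or phosphate assay, because extrusion loses some.
3. Load rinsed 10 kDa cassettes with 0.5 mL of 1, 2 and 4 mM lipid in duplicate, plus a buffer-only control.
4. Stir them overnight in the dark at 25 °C in a shared glass bath of 5 µM propranolol, low enough to limit membrane charging. The control should match the bath, and a later sample from the pilot should confirm the vesicles have equilibrated.
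5. Dilute inside and bath samples tenfold in methanol to dissolve the vesicles. Excite at 290 nm and read near 340 nm against matched standards and lipid blanks. Assay the recovered lipid too, as cassette volumes drift.
6. Calculate D = (Cin/Cout − 1)/(0.76 × L), with L in mol/L and 0.76 L/mol the lipid molar volume. Expect log D of roughly 2.5 to 3.

ITC is better if you also want the enthalpy. Titrate 15 to 20 mM lipid into 50 to 100 µM drug in identical buffer, subtract a lipid-into-buffer run, and correct for surface charge. That costs about 1 mg per run on a small-cell instrument.

When comparing with simulation, integrate the Boltzmann factor across the profile using the same standard state, since well depth alone won't give you D.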